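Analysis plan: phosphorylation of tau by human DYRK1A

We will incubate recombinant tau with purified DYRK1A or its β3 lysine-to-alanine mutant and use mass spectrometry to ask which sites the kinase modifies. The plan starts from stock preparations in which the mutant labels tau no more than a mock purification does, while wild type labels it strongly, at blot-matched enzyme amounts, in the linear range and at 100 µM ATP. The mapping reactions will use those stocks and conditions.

The lysine mutant will serve as the inactive control. This choice can go wrong when inactivity is inferred from the substitution or from a cellular phenotype. In a divergent Trypanosoma brucei DYRK, the equivalent mutant behaves much like a knockout in parasites, yet retains about half of wild-type activity on a generic substrate in vitro. A control that active could conceal real sites.

Here, the choice already rests on the relevant measurement. The mutant is at mock level on our substrate at our ATP concentration. Strong labeling by wild type shows that the assay works, and matching by blot excludes a shortage of mutant protein as the reason for its low signal. Further mutants are unnecessary.

The analysis will proceed as follows.

1. We will prepare three replicate reactions each for wild type and mutant, keeping the established enzyme amount, incubation time and 100 µM ATP. Tau incubated alone will show any phosphorylation present at the start.

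2. We will stop and digest all reactions together, enrich phosphopeptides in one batch and randomize injection order, so that handling does not differ systematically between groups.

3. We will normalize phosphopeptide intensities to the amount of tau, measured from unmodified peptides in an unenriched portion of each digest.

4. For each confidently localized site, we will subtract the mean log2 intensity with mutant from the mean with wild type, test the difference and correct for multiple comparisons. Sites detected consistently with wild type alone will be listed separately, since they have no measurable ratio.

We will report sites enriched in the wild-type reactions as dependent on DYRK1A activity in vitro, and go ahead with the existing lysine mutant as the reference.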